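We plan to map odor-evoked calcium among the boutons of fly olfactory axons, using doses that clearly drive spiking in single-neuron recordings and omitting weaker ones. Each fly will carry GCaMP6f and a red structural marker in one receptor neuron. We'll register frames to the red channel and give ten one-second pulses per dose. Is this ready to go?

Movement is the obvious hazard with structures so small, but your registration addresses it.

You are also letting one method's detection limit choose the stimuli for another. That loses information if the second method adds up many more sources, lifting a shared response out of their separate noise. A fully labeled glomerulus can respond visibly at doses that electrodes miss, probably for this reason.

That advantage requires many fluorescent axons, and you have one. Its boutons all receive the same spike train, spontaneous spikes included, while its unlabeled neighbors contribute no indicator signal. Your microscope therefore samples a single neuron, just as the electrode does. Go ahead with the doses chosen from spiking, average the ten pulses, and compare the boutons as planned.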